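A proteomics worker would assume that acid which kills every bacterium and releases plenty of protein has done its job. Yet I read that brief trifluoroacetic acid treatment of Staphylococcus aureus gives far fewer identified peptides than bead-beating, possibly because the wall stays partly intact. So even harsh treatment needn't expose whatever is best enclosed.

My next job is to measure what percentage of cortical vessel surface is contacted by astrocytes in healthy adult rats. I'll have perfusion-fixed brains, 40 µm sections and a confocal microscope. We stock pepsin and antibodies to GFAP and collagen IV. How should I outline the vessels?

My obvious marker is enclosed too, and enclosed things tend to be undercounted. Astrocytes surround collagen IV much as the wall surrounds bacterial proteins, and pepsin could reassure me as falsely as the acid.

Blocked access is untested here, but GFAP-rich rat vessel segments often show little or no collagen IV, even in healthy animals after pepsin. That mask would drop my best-covered segments and understate coverage.

With no proven equivalent of bead-beating, I'll label vessels independently. In mice, tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area, so I'll pilot a cold-perfused fluorescent dextran–acrylamide cast. I'll adopt it only if it continues through GFAP-dense stretches and GFAP staining matches conventionally fixed controls.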